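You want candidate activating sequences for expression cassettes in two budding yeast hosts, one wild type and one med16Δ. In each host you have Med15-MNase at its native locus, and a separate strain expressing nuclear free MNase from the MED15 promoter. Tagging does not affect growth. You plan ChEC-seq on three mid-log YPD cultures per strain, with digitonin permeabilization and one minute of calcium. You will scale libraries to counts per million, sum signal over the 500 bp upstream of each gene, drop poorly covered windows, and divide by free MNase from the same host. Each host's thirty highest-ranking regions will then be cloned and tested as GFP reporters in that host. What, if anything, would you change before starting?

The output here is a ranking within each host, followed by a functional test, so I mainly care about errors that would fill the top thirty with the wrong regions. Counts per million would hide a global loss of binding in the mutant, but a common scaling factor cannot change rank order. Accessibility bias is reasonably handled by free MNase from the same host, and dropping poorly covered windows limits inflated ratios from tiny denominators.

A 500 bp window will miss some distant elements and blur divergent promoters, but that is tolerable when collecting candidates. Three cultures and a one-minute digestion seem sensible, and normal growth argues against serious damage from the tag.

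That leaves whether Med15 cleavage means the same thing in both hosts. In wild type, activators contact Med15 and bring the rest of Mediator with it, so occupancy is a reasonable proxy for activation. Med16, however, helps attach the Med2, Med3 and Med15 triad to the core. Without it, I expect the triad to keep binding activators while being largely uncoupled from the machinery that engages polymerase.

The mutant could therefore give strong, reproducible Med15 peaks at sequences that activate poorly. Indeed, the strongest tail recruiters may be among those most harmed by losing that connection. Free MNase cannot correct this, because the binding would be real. Would that lead me to a false conclusion, or just to some weak candidates? Every region gets a GFP test in the host it came from, so a sequence that recruits the tail without activating will be discarded. Med15 cleavage should still mark places where activators sit, and activators can also work through other coactivators. I cannot work out the hit rate beforehand, but the map only has to supply plausible sequences, and the reporters measure the very property in doubt.

The deletion might also change how much free MNase is made or how readily it cuts overall. That would matter if I were claiming that binding rose or fell between genotypes. Here, a general rise in the mutant's control would lower all its ratios together and leave the same thirty regions on top.

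I would go ahead as designed, dividing by free MNase from the same host, ranking each host separately and testing its top thirty regions there. I am confident that this normalization suits the purpose and fairly confident that both lists will contain useful sequences, though cleavage rank may predict strength less well in the mutant.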